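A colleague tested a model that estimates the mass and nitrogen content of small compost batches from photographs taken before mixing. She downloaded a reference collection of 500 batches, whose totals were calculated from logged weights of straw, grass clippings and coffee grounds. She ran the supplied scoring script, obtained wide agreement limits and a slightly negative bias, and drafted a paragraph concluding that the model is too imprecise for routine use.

That conclusion is premature, because the script assumes the logged weights are right. If 900 g of grounds was entered as 9,000 g, both mass and nitrogen are overstated, and a sensible prediction looks far too low. A handful of such entries can dominate the limits. Whether this collection contains any has to be checked.

She should set the residuals aside and screen all batches alike. Quartiles, standard deviations and extremes for each split will expose loads that could not fit the container. Comparing each material with its usual amount, and component sums with stated totals, will catch faults hidden behind a believable batch mass.

Photographs of flagged batches come next. She should change a weight only where independent evidence supports it, then recalculate mass and nitrogen. Truly heavy batches remain, while corrupt ones beyond repair are excluded from the revised labels, with every action recorded.

Her report should give mean absolute error, mean(|d|), and limits, mean(d) ± 1.96 × SD(d), where d is estimate minus reference, for both label versions, with the numbers altered or dropped. The downloaded version allows comparison with other work, and the revised one better answers whether the model is usable.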